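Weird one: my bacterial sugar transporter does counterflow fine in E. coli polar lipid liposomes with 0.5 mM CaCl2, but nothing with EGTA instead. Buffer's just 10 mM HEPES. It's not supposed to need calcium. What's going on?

Most likely the calcium is acting on your liposomes rather than your transporter. E. coli polar lipid is about a third PG and cardiolipin, and 10 mM HEPES barely screens that charge. Calcium is your only divalent counterion, and removing it can abolish uptake even by a protein with no calcium site, probably by destabilising the membrane. Replace it with magnesium. I'd switch to 50 mM HEPES with 100 mM KCl and 2 mM MgSO4 at pH 7.5, on both sides of the membrane. Keep about 1.5 mM magnesium free from reconstitution onwards, including column and wash buffers, since KCl alone may not be enough. Avoid EDTA, which binds magnesium strongly.

If you stop the assay by filtration, the effect could also be one of recovery. Small, negatively charged vesicles can pass through filters at low salt, whereas calcium helps them clump and stick. Compare retention using a trace of fluorescent lipid, or separate the vesicles on a Sephadex G-50 spin column instead. If counterflow reappears in EGTA, the transporter was working all along.

Check the pH of the complete EGTA buffer too. EGTA is acidic unless neutralised and releases protons when it binds calcium, so it can shift such a weak buffer enough to affect a proton-coupled transporter.

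The quickest test is to split one working batch, keeping the sugar loading identical, and compare no addition, 0.5 mM calcium, 0.5 mM EGTA, EGTA with 2 mM magnesium, and EGTA with 100 mM KCl. Use enough EGTA to exceed any calcium carried over. Freeze, thaw and extrude each in its own buffer so that inside and outside match, and include protein-free controls. EGTA binds magnesium weakly, so rescue by either magnesium or KCl rules out a specific calcium requirement. If the sample with EGTA alone now works, calcium was only needed during reconstitution.

If only calcium works even with salt and magnesium present, load the vesicles with labelled sugar and check that they hold it in EGTA with the transporter inhibited. If they do, and recovery is equal, titrate buffered free calcium at constant free magnesium and compare the purified protein's thermal stability with and without calcium. Effects at low micromolar concentrations would make a real binding site worth pursuing.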